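# Storing antigen-coupled beads for long studies

When one batch of antigen-coated beads supplies antibody assays for weeks or months, refrigerating it can shift the readings. With magnetic Luminex beads carrying HIV or SIV antigens, weeks at 4°C can raise the signal for some antigens and lower it for others, and biotinylated antigens captured on avidin can be especially variable. Refrigerating coupled beads, as the manufacturer advises for uncoupled ones, therefore risks mistaking drift for a change in antibody level. One plate-wide correction cannot remove shifts that differ by antigen.

The drift probably comes from instability of the attached protein, although ageing of diluted sera and differences between runs may contribute.

These beads tolerate freezing at −80°C and one thaw without glycerol, whether the antigen is directly coupled or avidin-captured. After 24 hours, frozen and refrigerated beads agree about as closely as replicates do. That makes freezing the first remedy to try, but check that it actually reduces drift over your storage period.

Immediately after coupling, block and suspend the beads in PBS at pH 7.4 with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Freeze single-use aliquots at −80°C and keep part of the batch at 4°C, including both a robust antigen and a suspect one. At 24 hours, and again at four to six weeks, run both sets on one plate against a triplicate dilution series of freshly thawed control serum. Include freshly coupled beads on the later plate.

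A gap beyond replicate variation at 24 hours suggests freeze-thaw damage. A gap between the stored sets that appears only later means bead storage matters, and the fresh beads indicate which set moved. If all three agree, refrigeration is adequate for those antigens over that period, so look to the samples or detection reagents for any drift.

Treat six months at −80°C and one month at 4°C as working limits rather than guaranteed shelf lives, and track each antigen's control signal for rises as well as falls. Don't assume that freeze tolerance carries over to repeated thaws or to other proteins, buffers or bead types.

Refrigeration is still fine for beads used within a day, and robust antigens such as commercial gp120s can last up to two months.

Refrigerate beads that you will use promptly or whose antigens are known to be stable. For longer work with biotinylated or unfamiliar antigens, split the batch, and rely on single-use frozen aliquots if they hold their signal better.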